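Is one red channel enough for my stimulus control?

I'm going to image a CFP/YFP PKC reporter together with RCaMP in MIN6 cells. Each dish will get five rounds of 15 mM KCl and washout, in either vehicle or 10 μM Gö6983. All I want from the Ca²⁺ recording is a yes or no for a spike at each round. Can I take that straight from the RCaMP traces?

Your inhibitor is what settles this. RCaMP detects KCl-evoked spikes in MIN6 cells under 10 μM Gö6983, just as it does without inhibitors, so it covers both of your conditions.

The drug that causes trouble in this preparation is H89. At 20 μM it wipes out the RCaMP response although the cells keep spiking. Anyone using it needs extra dishes carrying RCaMP and the high-affinity indicator YC-Nano50, without the CFP/YFP reporter, to avoid mistaking a flat line for an absence of spikes. Your design has no H89, and a visible spike at each round fully answers a yes-or-no question, so those dishes would add nothing you need.

Keep the KCl timing the same in both groups. Put Gö6983 on before the first round and include it in the KCl and wash solutions so that its concentration holds steady. Then line up each red trace with the addition times and mark a yes for each clear rise that reverses on washout. Go ahead with RCaMP alone.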